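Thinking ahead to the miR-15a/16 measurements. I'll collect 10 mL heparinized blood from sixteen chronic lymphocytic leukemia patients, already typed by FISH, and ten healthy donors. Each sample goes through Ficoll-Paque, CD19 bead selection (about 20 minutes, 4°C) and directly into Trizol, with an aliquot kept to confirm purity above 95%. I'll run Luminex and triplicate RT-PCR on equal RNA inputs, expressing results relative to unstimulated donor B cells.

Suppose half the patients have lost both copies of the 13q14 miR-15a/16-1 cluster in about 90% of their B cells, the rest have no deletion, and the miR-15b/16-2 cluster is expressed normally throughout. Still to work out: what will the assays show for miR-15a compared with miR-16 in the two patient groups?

The key is where each mature microRNA comes from. Your miR-15a comes only from 13q14, whereas identical mature miR-16 is made from both 13q14 and the miR-15b/16-2 cluster on chromosome 3. Neither assay can tell those two sources apart. With 90% of B cells lacking both copies, about a tenth of the 13q14 output remains, along with all of the chromosome 3 output.

One possible distortion is that CD19 beads engage a signalling co-receptor. To obscure this pattern, they would have to shift abundant, long-lived microRNAs severalfold, and differently between groups. Twenty minutes at 4°C followed by immediate lysis allows very little transcription or turnover, and your donors get the same treatment, so I would dismiss that.

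A more plausible one is cross-hybridization of miR-15b to the miR-15a probe. The two are closely related, and once miR-15a has fallen tenfold, even modest cross-reaction could add noticeably to the remaining signal. That could make the drop look shallower on Luminex, but is unlikely to erase it. I would trust a specific RT-PCR assay more for its size.

In the deleted patients, expect miR-15a at roughly 10% of the undeleted level, or about 3.3 cycles later by PCR, with a little extra possible from contaminating cells. Expect miR-16 to fall much less. If 13q14 normally supplies half of it, about 55% will remain; if it supplies a quarter or three quarters, roughly 78% or 33% will remain. In patients without the deletion, both should be broadly near donor levels, allowing for variation in leukemic expression. Low miR-15a with comparatively preserved miR-16 is therefore the expected result and agrees with your FISH typing. Just avoid miR-16 as a normalizer, and measure pri-miR-15a/16-1 if you want a second readout specific to the locus.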